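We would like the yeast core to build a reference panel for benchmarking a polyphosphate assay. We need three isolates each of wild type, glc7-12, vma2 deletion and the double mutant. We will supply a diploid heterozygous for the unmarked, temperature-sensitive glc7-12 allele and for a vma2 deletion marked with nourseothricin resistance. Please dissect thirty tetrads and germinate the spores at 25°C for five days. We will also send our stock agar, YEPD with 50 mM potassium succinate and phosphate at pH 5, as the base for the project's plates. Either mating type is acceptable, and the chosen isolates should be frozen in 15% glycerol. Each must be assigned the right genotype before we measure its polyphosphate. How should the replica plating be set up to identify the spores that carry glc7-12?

The obvious test is failure to grow at 37°C, but that identifies glc7-12 only if nothing else changes the outcome. Cells lacking VMA2 grow slowly, transfer less inoculum and tolerate stress poorly. Your pH 5 agar helps them, but does not guarantee growth at 37°C, so a vma2 single mutant could pass for a double. The deletion might also modify the glc7-12 phenotype.

The agar itself goes into every test. Its acidity and added salts might soften temperature sensitivity or weaken nourseothricin selection. Ordinary YEPD avoids those risks but further handicaps vma2 spores, so changing the medium alone is not enough.

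The tetrads provide a way out. Both mutations should segregate 2:2, so you can score temperature sensitivity only in the two VMA2 spores and deduce their sisters' genotypes. If both drug-sensitive spores grow at 37°C, they are wild type and both resistant sisters are doubles. If both fail, they are glc7-12 and both sisters are vma2 singles. If only one fails, the resistant sisters cannot be assigned this way.

The genes are unlinked, so each informative class should make up about one sixth of tetrads. That gives 30 × 1/6 = 5 tetrads per class, or 5 × 2 = 10 spores per genotype before losses. Gene conversion is too uncommon to be a major concern, and inviable doubles would show up as missing sisters of wild-type pairs.

I would therefore germinate on your agar and, preserving tetrad positions, replicate onto ordinary YEPD at 37°C and 25°C, ordinary YEPD with nourseothricin at 25°C, and finally your agar at 25°C. The vma2 spores should grow adequately, if slowly, on the cooler YEPD plates. Read temperature sensitivity at one to two days and resistance at three to four. Choose isolates only from the two informative classes, with four viable spores and 2:2 resistance, and freeze them from the pH 5 plate.

As one precaution, include known wild-type and glc7-12 haploids to confirm that the 37°C plate discriminates. I am confident in these assignments, and fairly confident of obtaining three of each, with double-mutant viability the main uncertainty.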